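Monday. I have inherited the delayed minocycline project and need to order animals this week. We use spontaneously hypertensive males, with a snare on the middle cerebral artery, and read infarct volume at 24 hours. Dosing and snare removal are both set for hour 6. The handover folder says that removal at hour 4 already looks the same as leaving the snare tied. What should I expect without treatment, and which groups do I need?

My instinct is to reuse the permanent value, but that isn't an upper limit. The match at hour 4 tells me reflow no longer rescues tissue. It could still start doing damage later. For hour 6, I should budget for infarcts about half again as large as permanent ones, enough to hide a real drug benefit.

So I'll judge minocycline against vehicle rats also reopened at hour 6, and run a permanent group alongside. Support for this overshoot is slim and varies between labs, so I'll pilot those two control groups first.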